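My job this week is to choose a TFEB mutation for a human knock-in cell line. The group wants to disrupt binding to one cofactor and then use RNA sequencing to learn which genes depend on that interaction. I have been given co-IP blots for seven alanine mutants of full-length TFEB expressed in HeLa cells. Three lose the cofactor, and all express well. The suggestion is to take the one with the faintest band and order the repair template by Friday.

The sequencing will only answer our question if the allele removes this interaction and leaves TFEB otherwise working. Phosphorylation at S211 holds TFEB in the cytoplasm. If a substitution increases it, I could lose the cofactor band indirectly and then credit the cofactor with every gene affected by TFEB inhibition. I don't know how likely that is, so the template must wait for a test.

I will check our isoform's numbering, then put the three candidates on both the normal and S211A backgrounds. With the two parents, I have eight constructs to precipitate together. I need bait, cofactor and phospho-S211 blots, with S211A as the antibody's negative control. After dividing by recovered bait, I will score singles against wild type and doubles against S211A, whose baseline binding may be higher.

Raised phosphorylation with rescued binding disqualifies a candidate, and partial rescue makes it a risky choice. I want one that fails to bind on either background and leaves phosphorylation unchanged. Before ordering, I will also check its folding, its binding to another partner and, separately, its transcriptional activity.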